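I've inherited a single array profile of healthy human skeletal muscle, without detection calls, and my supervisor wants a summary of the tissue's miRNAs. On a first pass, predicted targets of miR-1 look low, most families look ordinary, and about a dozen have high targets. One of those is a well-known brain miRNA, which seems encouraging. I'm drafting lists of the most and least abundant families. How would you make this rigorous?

Merge your dozen high-target families with the ordinary ones, and drop the "least abundant" list. Neither group shows detected repression, and you should expect about the same miRNA abundance in both, though small differences are possible. The brain miRNA doesn't change this, because miRNAs scarce in muscle will also sit in the ordinary group. Look at 3′UTR length and GC content: high sets tend to be longer and GC-poorer, so the genes themselves may be responsible.

Next, build the list your data can support. Keep genes above the median signal, assign conserved TargetScan targets to seed families, and require more than 50 per family. With all retained predicted targets as background, look for reduced log expression by one-sided Wilcoxon and Welch tests at p < 0.1. Calculate targets below the background median divided by targets above it, and take a similar number of top families. List those picked at least twice.

Finally, rerun with random target sets and an independent muscle profile. Present the list as candidate families, since some will be false and some abundant miRNAs will be missed.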